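Until enough time has passed, a late response and an absent one look the same.

Brain slices from normal mice lose neurons only months after prion infection. Researchers who adapt their endpoint from a faster, engineered mouse see healthy tissue, and have no damage against which to test a protective drug.

Slices from old rats, meanwhile, seem poor at weakening their synapses four hours after cutting, yet approach younger tissue by six. Equal waiting does not guarantee equal readiness. In each case, the quicker preparation sets an unfair test.

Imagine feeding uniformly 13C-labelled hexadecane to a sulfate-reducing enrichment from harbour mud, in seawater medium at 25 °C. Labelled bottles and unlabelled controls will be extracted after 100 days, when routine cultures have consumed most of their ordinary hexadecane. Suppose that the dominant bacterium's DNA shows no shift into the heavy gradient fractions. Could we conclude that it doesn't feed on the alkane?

This negative would also rest on someone else's clock. Routine cultures supply the fast timetable, while labelled cultures might resemble the slower slices. A true degrader could be written off before it had made much new DNA.

There is a specific reason for suspicion. Methanogenic cultures can consume fully labelled hexadecane many weeks late, despite carbon's small kinetic isotope effect. The cause is unknown, and sulfate reducers may not behave likewise.

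To find out, measure residual alkane in both treatments before extraction. A delay should leave more in the labelled bottles. Better still, track sulfide against substrate-free controls, allow about 200 days, and harvest at equal conversion. Without monitoring, try controls at 90, 100 and 115 days and labelled bottles at 105, 140 and 170. Interpret a missing shift only in a pair that has consumed similar, substantial amounts.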